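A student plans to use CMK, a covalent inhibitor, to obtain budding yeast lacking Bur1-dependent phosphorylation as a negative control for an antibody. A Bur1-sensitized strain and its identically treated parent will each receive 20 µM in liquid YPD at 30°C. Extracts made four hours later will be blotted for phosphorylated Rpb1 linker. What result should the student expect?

Model answer: Off-target inhibition is the obvious concern, but the treated parent controls for that. More important is the long unobserved stretch after a single treatment, during which turnover can wear away the initial effect. Silenced yeast chromatin similarly blocks an induced polymerase well at two hours but poorly after continuous exposure, possibly because brief openings add up.

Four hours allows more than two normal cell cycles. The band may therefore be substantial in both strains, and the student could wrongly reject a specific antibody. Although CMK binds irreversibly, cells probably make new Bur1 while the free drug declines.

Phosphorylation in liquid falls within 15 minutes and can partly return by 60–90 minutes, so the control extract should be made at 15 minutes. Since not every laboratory finds this rebound, the student should check with samples from zero through 90 minutes, and try redosing every 20–30 minutes if longer treatment is needed. Sensitivity itself is best confirmed by spotting dilute cells on 10 µM CMK agar, where arrest can persist for days.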